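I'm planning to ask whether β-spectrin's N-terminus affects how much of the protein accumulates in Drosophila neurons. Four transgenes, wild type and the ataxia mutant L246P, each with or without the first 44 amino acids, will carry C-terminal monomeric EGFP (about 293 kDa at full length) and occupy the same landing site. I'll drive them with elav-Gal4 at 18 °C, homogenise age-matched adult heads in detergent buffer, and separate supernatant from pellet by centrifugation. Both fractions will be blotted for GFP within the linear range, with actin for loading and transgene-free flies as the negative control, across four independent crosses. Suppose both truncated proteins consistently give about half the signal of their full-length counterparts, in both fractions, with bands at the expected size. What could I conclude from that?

Let's imagine our conclusion turned out wrong despite clean controls, and work backwards. Could EGFP be responsible? It might alter spectrin function, but all four proteins carry the same monomeric tag, far from the deletion. It would have to affect the truncated forms selectively, and by twofold, which is unlikely.

Could we have lost protein unevenly? Actin would not reveal poor transfer of such a large protein, but removing roughly 5 kDa from 293 should barely change transfer. And because both fractions fall, we haven't simply moved protein into the pellet.

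The step our controls really cannot see is synthesis. Deleting 44 codons changes the sequence around the start codon, and that could plausibly alter translation or mRNA abundance twofold, even at one landing site. We should keep the Kozak sequence identical, although this mainly limits the mechanism we can claim.

So we can conclude that deleting this region roughly halves steady-state accumulation of the tagged β-spectrin in fly neurons, in both wild-type and L246P backgrounds, with no evident shift in solubility. We cannot yet say that the N-terminus protects the protein from degradation. That would need transcript measurements and a shut-off or chase experiment.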